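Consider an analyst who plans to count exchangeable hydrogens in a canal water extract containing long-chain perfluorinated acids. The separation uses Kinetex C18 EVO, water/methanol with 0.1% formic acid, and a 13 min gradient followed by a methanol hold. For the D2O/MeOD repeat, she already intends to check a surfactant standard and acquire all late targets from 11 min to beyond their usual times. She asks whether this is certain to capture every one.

Her plan is sensible, but it carries no guarantee. Under these conditions, long-chain perfluorinated acids and other long-tailed anionic surfactants from the hold can elute as much as about 10 min earlier in deuterated eluent. They sharpen and cluster near the point where the gradient finishes, well outside their customary windows. That behaviour is established, whereas the 11 min boundary is a first estimate that has yet to be validated.

The standards should therefore set the boundary. Dodecylbenzenesulfonate and a late-eluting neutral are run in both eluents with a long hold and unscheduled full scan, and their predicted masses are extracted across the entire chromatogram. The comparison is repeated for each new MeOD lot.

Full-scan sample data provide a way to recover anything the schedule misses. These acids lose their only deuterium on negative ionization, so they can be traced at their ordinary m/z, homologue by homologue, starting between 13 and 16 min.

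She should proceed with the wide window, keep full scan running throughout, and open the window earlier if a standard elutes near its edge.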